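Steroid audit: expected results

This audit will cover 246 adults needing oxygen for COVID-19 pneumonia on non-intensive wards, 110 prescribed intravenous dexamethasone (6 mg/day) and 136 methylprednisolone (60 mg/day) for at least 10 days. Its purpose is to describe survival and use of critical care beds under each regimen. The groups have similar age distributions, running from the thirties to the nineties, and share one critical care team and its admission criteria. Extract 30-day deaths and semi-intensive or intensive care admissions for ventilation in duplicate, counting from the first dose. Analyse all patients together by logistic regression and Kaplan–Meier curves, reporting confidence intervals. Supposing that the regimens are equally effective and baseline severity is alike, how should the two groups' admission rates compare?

From the position of an inflammatory cell in the lung, either drug arrives soon after injection, occupies the same glucocorticoid receptor and changes transcription over hours. Methylprednisolone supplies nearly twice the equivalent dose, while dexamethasone acts for longer between doses. Those differences could matter in practice, but equal effectiveness is assumed here, so the lungs should deteriorate equally often. Counting from the first dose also captures patients who worsen before the drug has had time to act, provided that they stay in their original group even if they never complete ten days.

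A failing lung becomes a recorded admission only if the patient is accepted for ventilation. A frail patient in their nineties may instead remain on the ward and die there, so admissions understate deterioration. To create a difference between regimens, however, this filter must act unequally. As a rough illustration, if a quarter of patients deteriorate and a fifth of those are not escalated, both groups show 20% admissions. Opening even a five-point gap would require the excluded share to double in one group. Similar ages, similar severity and one team applying the same criteria make that unlikely. Ward deaths still appear in the mortality count, so pooling ages does not lose them.

The two admission rates should therefore be about the same, with an odds ratio near 1 and broadly overlapping curves. At an illustrative 20%, that means about 22 of 110 patients and 27 of 136, with a 95% margin of roughly ten percentage points on the difference. The admissions are a fair measure of critical care use, which is what the audit sets out to describe.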